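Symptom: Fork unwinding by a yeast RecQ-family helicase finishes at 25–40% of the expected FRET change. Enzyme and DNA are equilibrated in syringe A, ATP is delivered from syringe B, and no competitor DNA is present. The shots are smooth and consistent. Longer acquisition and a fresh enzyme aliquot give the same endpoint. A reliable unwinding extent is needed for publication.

Move the enzyme into the ATP syringe and compare that layout directly with the existing one. Prior exposure to ATP can approximately double the extent, whereas fresh aliquots and longer recordings merely repeat the same starting conditions.

1. For equal-volume mixing, load 200 nM enzyme with 4 mM ATP opposite 4 nM fork. Include 10 mM magnesium on both sides.
2. For the reference, load 200 nM enzyme with 4 nM fork opposite 4 mM ATP, in the same buffer.
3. Hold each loading for five minutes at 37 °C before firing.
4. Fit one or two rising exponentials, then compare summed amplitudes and rate constants.
5. Verify that an ATPase-dead mutant gives no improvement, then vary the holding time and ATP level. Excess ATP can reduce activity.

Publish each extent with its syringe layout, substrate and turnover regime. Support for this fix is limited to one helicase. Where the layouts agree, check for reannealing, enzyme decay or exhausted ATP. Single-turnover measurements that need preloaded complexes must keep enzyme with DNA.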